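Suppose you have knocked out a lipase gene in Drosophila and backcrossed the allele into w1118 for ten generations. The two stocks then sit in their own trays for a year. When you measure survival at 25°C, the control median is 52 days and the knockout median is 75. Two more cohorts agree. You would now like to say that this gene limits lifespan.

Such numbers can arise when the control quietly carries Nora virus, as many stocks do. Losing a fraction f of control lifespan gives an apparent gain of f/(1−f), plausibly 30–60%, though that estimate is tentative. And 52 days should worry you, since healthy flies can reach 70–90.

So test aged flies from both stocks by RT-qPCR. Bleach all embryos in 3% for three minutes, rinse twice, and recolonize from fresh food, never untested feces. Wait two generations and repeat, retesting each cohort because infection returns. If the control catches up, your claim is unsupported.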